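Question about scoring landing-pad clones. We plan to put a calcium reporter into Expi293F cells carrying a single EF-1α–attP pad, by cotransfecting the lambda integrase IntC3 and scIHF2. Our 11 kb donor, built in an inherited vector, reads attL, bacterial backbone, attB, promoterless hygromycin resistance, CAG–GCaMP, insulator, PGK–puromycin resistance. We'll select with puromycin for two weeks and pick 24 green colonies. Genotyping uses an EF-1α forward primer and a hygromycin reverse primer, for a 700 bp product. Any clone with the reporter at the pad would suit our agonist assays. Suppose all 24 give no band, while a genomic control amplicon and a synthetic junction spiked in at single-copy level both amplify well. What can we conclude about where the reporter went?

Your genomic control shows that the DNA amplifies, and the spike shows that the primers can detect the intended junction at single-copy level. Poor template and low sensitivity are therefore unlikely explanations. The clones very probably lack EF-1α joined closely to the hygromycin gene, but that is narrower than lacking the reporter at the pad.

Green fluorescence and puromycin resistance cannot locate it, because both cassettes carry their own promoters. Random integration would pass your selection, and could explain all 24 if the integrase worked poorly.

However, your donor has a second recombination site. IntC3 is a relaxed variant of lambda integrase, so I would not assume that attL is inert toward attP. If the circle entered through attL, the pad would read EF-1α, a recombined site, bacterial backbone, attB, hygromycin resistance and then the reporter. Your primers would be separated by the whole backbone, probably several kilobases, and a program designed for 700 bp would likely give nothing. The short synthetic junction would still amplify perfectly, and the clone would suit your assays.

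The donor's attL and attB might also recombine with each other and drop the backbone. But integration of the resulting reporter circle should put the hygromycin gene beside EF-1α and give your band, so that does not explain the blanks. Deletions could remove a primer site occasionally, though hardly in 24 independent clones. Hygromycin selection would not settle things either, since both random insertions and entry through attL should generally leave cells sensitive.

I would conclude that the intended junction is absent and the reporter's location is still unknown. Keep the clones and test their existing DNA with the EF-1α primer and a backbone primer facing back toward attL, then sequence any product to confirm the junction. I am confident the original PCR cannot exclude pad integration, though much less sure how many clones took that route.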